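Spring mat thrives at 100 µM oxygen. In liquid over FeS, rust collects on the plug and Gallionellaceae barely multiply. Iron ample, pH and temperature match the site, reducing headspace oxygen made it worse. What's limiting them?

Oxygen is the likeliest limit. The cells sink with their oxides onto the FeS, which consumes oxygen, leaving them almost none.

1. Give them an FeS-free shelf to land on. In a 10 mL tube, set 1 to 2 mL of medium with 0.5% agarose. Tilt to 45° and set 0.5 to 0.8 mL of FeS agarose on one side, then add 4 mL of liquid medium matched to the spring's major ions.
2. Return to an air headspace, retaining any CO2. Check shelf oxygen and Fe(II) in blanks against spring values, and cut the liquid depth if oxygen is low.
3. In parallel, omit the plug and feed about 100 µM ferrous chloride once or twice daily with gentle rocking, which also removes any sulfide inhibition.

Compare both designs with your current setup by qPCR after one and two weeks, since rust alone doesn't show growth. Improvement in both supports oxygen limitation, while improvement only without the plug implicates the FeS. If neither helps, trickle filtered spring water over mat on glass wool, supplying attachment, flow and any missing nutrients.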